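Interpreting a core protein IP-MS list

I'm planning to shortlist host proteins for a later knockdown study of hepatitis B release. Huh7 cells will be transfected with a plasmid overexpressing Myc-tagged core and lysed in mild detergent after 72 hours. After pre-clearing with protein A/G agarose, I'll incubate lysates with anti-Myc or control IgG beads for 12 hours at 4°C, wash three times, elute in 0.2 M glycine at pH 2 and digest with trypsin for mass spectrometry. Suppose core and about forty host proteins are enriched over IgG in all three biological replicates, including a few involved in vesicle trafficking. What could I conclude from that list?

If the later knockdowns led nowhere despite clean IgG controls, the likeliest explanation would be that proteins had accompanied core without contributing to release. IgG reveals sticking to beads and antibody, but cannot reveal why something travels with core.

One unseen route is RNA bridging. Core has an arginine-rich tail that binds nucleic acid, and the protocol includes no nuclease. The long incubation also permits associations to form after lysis. This could plausibly account for many ribosomal or RNA-binding hits, but is a less likely explanation for trafficking proteins. It affects the ranking without emptying the list.

Another route is the tag or overexpression. Myc is a short epitope, and core readily assembles without other viral proteins, so much of its normal binding surface should remain. Excess core may recruit chaperones and weak partners, and the antibody may contribute a few cross-reacting proteins. These effects would have to explain nearly all the interesting hits to defeat a shortlist, which is unlikely. They would matter much more if the list were presented as the interactions occurring during infection.

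The supportable conclusion is that about forty proteins reproducibly co-purify with Myc-core under these conditions, directly or indirectly, and are reasonable candidates for knockdown. The trafficking proteins are sensible priorities, with abundant RNA-binding proteins and chaperones ranked lower. The list does not establish direct binding or a role in release. That role is what the planned knockdowns can test, using cells that replicate HBV and comparing secreted virions with intracellular capsid DNA.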